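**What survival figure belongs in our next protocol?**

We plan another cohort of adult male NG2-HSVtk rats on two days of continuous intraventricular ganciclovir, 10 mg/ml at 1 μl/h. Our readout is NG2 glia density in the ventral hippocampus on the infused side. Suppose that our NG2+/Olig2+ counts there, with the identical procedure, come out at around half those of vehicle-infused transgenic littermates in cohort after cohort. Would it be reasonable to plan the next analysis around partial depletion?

**Best answer**

How rarely NG2 glia divide in untouched tissue does not limit how many this treatment can kill. People go wrong when they predict partial depletion from the resting rate of under 1%. Without local measurements, the default for these rats and this regimen is over 99% hippocampal loss in two days, along with substantial neuronal damage.

Your estimate has a different basis. Results differ between labs, which is why each should check its own depletion, and the counts you describe are exactly that check. They cover your target region on the infused side, use the proper littermate controls, and require Olig2, so pericytes are not inflating survival. Repeated direct counts in your system outrank a general forecast.

Multiply your usual vehicle density by your measured surviving fraction, here about 0.5, to get the expected treated density. Use the spread among your own animals to size the groups. Keep the vehicle arm, the double stain and an assessment of neurons in the new cohort, and go ahead with a protocol built on partial depletion.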